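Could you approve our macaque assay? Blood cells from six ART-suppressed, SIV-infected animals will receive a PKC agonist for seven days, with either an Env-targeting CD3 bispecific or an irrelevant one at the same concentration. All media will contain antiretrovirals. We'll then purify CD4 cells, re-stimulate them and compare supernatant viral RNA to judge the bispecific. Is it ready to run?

Fresh infection in culture is the obvious worry, but your antiretrovirals cover that. I am more concerned that your only baseline spends a week with a potent drug. When a reference carries some of the effect being sought, the comparison cancels that portion. People isolating RNAs bound by splicing-deposited proteins meet this when they use intronless RNAs as background: those bind weakly too, so real enrichment gets divided away.

Your agonist-treated control could be similarly compromised. In cells from some people with HIV, PKC agonist pretreatment alone lowers re-stimulated RNA, for unsettled reasons. I can only suspect this in macaques, but it could make you discard a useful bispecific.

Add replicate vehicle and agonist-only cultures for every animal, and re-stimulate equal viable numbers from all four arms for three days. Using a rule fixed beforehand, flag animals whose agonist-only drop exceeds replicate variation. Keep them in the report, but treat their null active-versus-control results as unresolved.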